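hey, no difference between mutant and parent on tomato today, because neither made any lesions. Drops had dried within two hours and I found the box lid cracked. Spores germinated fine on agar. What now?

Repeat it in a box that seals, because the drops almost certainly dried before the spores could infect. With no lesions from the parent, this run tells you nothing about the mutant, and good germination on agar means your spores were alive. I wouldn't rewet the old leaves for data, as survival after drying could differ between strains.

Line the new box with wet paper towel, raise the leaves on mesh with their petioles in damp cotton wool, and put the whole thing in a clear bag. Close it an hour beforehand so humidity builds, and keep it away from fans and warm lamps. If you can, leave a few water drops on a spare leaf overnight to test it while you get fresh spores ready.

Use your usual inoculum if it has worked before. Otherwise, assuming this is Botrytis, try 5 to 10 µl drops at 100,000 to 500,000 spores per ml in half-strength potato dextrose broth, at 20 to 22°C in dim light. Put mutant and parent on opposite sides of the same leaflet, use at least ten leaflets from several plants, and include a few broth-only drops. Split them between two boxes so one bad lid can't cost you the run.

Look through the lid at two hours and again next morning, when the drops should still be there. Expect small brown spots within a day or two, and measure lesion diameters at 48 and 72 hours.

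If the drops stay wet and the parent still does nothing, suspect too little nutrient first, since spores in plain water can germinate well on agar yet infect poorly. Next, check whether the plants were sprayed with fungicide or exposed to sulphur. A parent agar plug on a pricked leaflet makes a useful extra control: if it rots while the drops fail, the trouble is the spore inoculum or penetration, and if both fail, try fresh plants and a culture from frozen stock.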